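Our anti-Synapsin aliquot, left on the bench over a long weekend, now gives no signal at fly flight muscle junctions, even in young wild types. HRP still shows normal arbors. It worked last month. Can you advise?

The aliquot has most likely gone off, so thaw a fresh one or reorder. Antibodies often survive a weekend out, but diluted ones or hybridoma supernatant without preservative are vulnerable. Normal HRP tells you the terminals are there, though it doesn't test your Synapsin secondary.

The next suspect is that secondary, or its imaging channel. If you use the usual 3C11 mouse monoclonal, check that you picked up an anti-mouse and that the laser and detector settings match last month's. Less likely is a change in fixation or permeabilisation, which HRP staining tolerates better. Go back to fresh 4% formaldehyde for about 30 minutes and 0.3% Triton.

One run will separate these. Stain young wild type hemithoraces with the old aliquot, a fresh one, and another reliable mouse primary such as anti-Brp (nc82), all with the same secondary. Add a larval fillet to each tube as an easily penetrated control. If only the old aliquot fails, bin it. If everything fails, replace the secondary and check the channel. If the larvae stain but the adults don't, shorten the fix and extend the primary to two nights at 4°C.

If you have to wait for a replacement, nc82 will mark presynaptic sites, although its counts won't be comparable with your Synapsin data. Keep experimental samples back until the control works.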